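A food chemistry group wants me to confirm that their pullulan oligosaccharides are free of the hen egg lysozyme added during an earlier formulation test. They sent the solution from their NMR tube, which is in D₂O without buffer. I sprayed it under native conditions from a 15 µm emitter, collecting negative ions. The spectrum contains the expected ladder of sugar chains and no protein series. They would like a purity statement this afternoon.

Neutral polysaccharides can keep their negative-ion signal in D₂O while proteins lose nearly all of theirs, apparently to extensive sodium adduction. A contaminated batch could therefore give exactly this clean ladder.

I will dry two equal portions and redissolve them at the same concentration, one in H₂O and one in D₂O. Using equal emitter sizes, I will collect both polarities from each emitter without retuning, then repeat the runs. For lysozyme's strongest peak, I will divide signal-to-noise in H₂O by that in D₂O. A much bigger quotient for negative ions, together with extra sodium adducts, would mean the solvent hid the protein. If the peak vanishes, I can give only a lower bound.

On the original solution, a 1 µm emitter, ammonium acetate or in-source activation should help, though incompletely.

Little is known about how widely this applies across carbohydrates and proteins, so I will also spike lysozyme into an H₂O portion at their acceptance limit. I will sign only if that spike is visible and the unspiked H₂O portion is clear.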